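A faint red halo can surround root cells that make mCherry targeted to the endoplasmic reticulum. It looks like weak expression, but comes from free protein entering neighbouring cells. Independent plant lines share the construct, so repeating the experiment in them cannot expose the error.

In nanovial assays, each small open particle holds a cell and traps its antibody. Antibody released during bulk loading also reaches other particles, and washing cannot remove it once caught. In both cases, a real and specific signal appears away from its origin.

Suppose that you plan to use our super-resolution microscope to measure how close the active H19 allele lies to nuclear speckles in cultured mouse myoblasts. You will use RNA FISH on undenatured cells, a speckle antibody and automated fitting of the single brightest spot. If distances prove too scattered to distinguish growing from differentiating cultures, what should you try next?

Before buying brighter probes, notice that you are fitting the position of something the gene gives off. Where an emitted molecule can accumulate elsewhere, better detection only locates the accumulation more exactly. Your allele corresponds to the producing cell, and your RNA spot may correspond to the halo or the wrongly labelled particle. Mixing spots at the gene with distant ones could hide a real difference between cultures.

Most single H19 spots in fetal pig muscle lie away from both loci, probably because the RNA moves. For myoblasts this remains a suspicion. Unlike the root halo, a displaced spot can be bright and compact, so appearance will not sort them.

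We advise RNA–DNA FISH next, because until spot and locus are shown to coincide, your distances belong to the RNA alone. In both cultures, develop the RNA with tyramide, denature, and add a locus probe in another colour. Measure 3D distances to the nearest allele, setting a cutoff from your resolution that a known locus-bound transcript meets. If spots consistently pass, measure speckle distances from the adjoining DNA signal. If many fail, validate a different transcript as your tag.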